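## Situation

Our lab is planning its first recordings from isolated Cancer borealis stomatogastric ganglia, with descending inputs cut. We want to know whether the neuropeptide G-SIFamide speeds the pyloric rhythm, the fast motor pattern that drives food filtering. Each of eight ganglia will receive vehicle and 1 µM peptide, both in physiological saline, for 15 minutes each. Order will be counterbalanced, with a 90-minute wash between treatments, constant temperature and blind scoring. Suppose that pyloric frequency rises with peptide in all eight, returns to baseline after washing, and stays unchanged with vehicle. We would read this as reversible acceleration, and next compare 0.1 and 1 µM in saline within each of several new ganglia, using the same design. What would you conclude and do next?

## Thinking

The main rival to a peptide effect is drift, since I know that the pyloric rhythm usually slows or stops after descending inputs are cut and can change again over hours to days. Your two treatments and the wash span about two hours, so some drift is plausible. However, it would not rise during a particular 15-minute window, reverse on washing and spare the vehicle period in both orders. Eight increases out of eight also make chance a poor explanation, as agreement in either direction would occur about once in 128 tries.

Switching solutions could alter flow or temperature, and a degree of warming can speed this rhythm by several percent. But temperature is constant, and the vehicle involves the same switch in the same saline. Carryover deserves a look because peptide signaling can outlast exposure. With a typical bath of a few milliliters flowing at a few milliliters per minute, 90 minutes gives dozens of exchanges, and your return to baseline shows that the effect on frequency has ended.

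The next experiment does introduce something new, because each ganglion will see peptide twice. Receptors could remain partly desensitized even after baseline recovers. That is a risk, but the wash is six times the exposure, nothing here points to it, and counterbalancing keeps it from falling consistently on one dose. Both concentrations might also saturate the response, or 0.1 µM might do little. Either would be a useful answer about that tenfold range. The lower dose could act more slowly, though 15 minutes is generally enough for bath-applied peptides in this ganglion, and equal exposures give a fair comparison.

I would therefore conclude, with good confidence, that 1 µM G-SIFamide reversibly accelerates the pyloric rhythm in ganglia deprived of descending input. Proceed to the comparison of 0.1 and 1 µM within new ganglia, using the same design.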